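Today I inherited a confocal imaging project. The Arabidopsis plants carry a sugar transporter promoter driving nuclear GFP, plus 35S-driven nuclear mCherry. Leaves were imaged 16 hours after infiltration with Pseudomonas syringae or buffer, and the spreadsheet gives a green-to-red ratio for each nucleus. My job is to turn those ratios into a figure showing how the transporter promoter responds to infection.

A quick plot could credit the transporter promoter with a change that belongs to mCherry. In infiltrated leaves, 35S output may sink, stay put or rise within a day. Falling red would mimic induction, rising red would mimic repression, and a shared decline could look like nothing. Findings vary between labs without a known explanation, so I must test this reference myself.

I will sample the imaged leaves at 16 hours, using two independent lines and wild type, with matched mocks and an untreated baseline. I will measure each reporter's transcript and protein against references verified as stable during infection, none driven by 35S.

Then I will divide infected mCherry by mock mCherry. If that retention is close to one, the ratios are usable. Otherwise, I will report GFP against the stable references. If both reporters decline, I cannot assume promoter-specific regulation.

Any later overexpression claim will also need infected transgenic divided by infected wild type, because native gene induction can cancel a transcript excess.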